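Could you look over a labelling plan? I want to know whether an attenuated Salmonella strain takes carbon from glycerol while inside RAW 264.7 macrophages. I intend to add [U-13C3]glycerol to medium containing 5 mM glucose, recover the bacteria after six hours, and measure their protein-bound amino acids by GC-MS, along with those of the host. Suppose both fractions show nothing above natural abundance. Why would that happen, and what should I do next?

Such a blank is known from Listeria-infected J774A.1 macrophages. With just 2.5 mM glucose present, 13C-glycerol labels neither host nor bacterial amino acids, yet the bacteria do incorporate it in glucose-free medium. Glucose might block the host's uptake of glycerol, or its unlabelled carbon might swamp the tracer, but neither idea has been tested. Your system may behave similarly, and a blank would mean only that little supplied glycerol reached protein.

Grow your macrophages with glucose, then label parallel infections for six hours with 20 mM 13C-glycerol, one with your 5 mM glucose and one with none. Include an unlabelled control. Compare alanine and aspartate enrichment in the separate fractions, along with host viability and bacterial counts. This reveals whether glucose matters, though not how it acts.

If neither arm labels, check the tracer, assay and cell health, since interference has not been excluded. If the bacteria label adequately with glucose, keep it. If they label only without it and viability holds, withdraw it for the labelling period and report glycerol use in glucose-deprived cells.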